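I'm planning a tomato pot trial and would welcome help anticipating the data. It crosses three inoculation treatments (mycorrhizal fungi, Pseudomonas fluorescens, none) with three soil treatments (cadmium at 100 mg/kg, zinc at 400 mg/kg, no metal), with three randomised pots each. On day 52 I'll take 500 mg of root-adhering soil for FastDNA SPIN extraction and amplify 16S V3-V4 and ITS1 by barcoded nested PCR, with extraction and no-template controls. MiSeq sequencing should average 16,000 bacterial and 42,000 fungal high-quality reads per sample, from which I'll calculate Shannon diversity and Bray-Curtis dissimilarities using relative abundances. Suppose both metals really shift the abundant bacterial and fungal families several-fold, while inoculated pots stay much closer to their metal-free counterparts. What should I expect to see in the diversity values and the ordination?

You would expect the uninoculated cadmium and zinc pots to separate from the metal-free pots in the ordination, with inoculated, metal-treated pots lying much nearer their own controls. Shannon diversity should fall if a few tolerant families take over, although it can stay level or rise if dominant families trade places or are suppressed.

Could nested PCR or sequencing depth hide this? Amplification distorts proportions, but similarly across treatments, so it is unlikely to erase several-fold shifts. A family at 5% gives about 800 bacterial or 2,100 fungal reads, far above counting noise. Three pots per treatment limit pairwise permutation tests, so test the metal-by-inoculation interaction across all 27 pots by PERMANOVA.

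The expectation holds. Bray-Curtis is driven by abundant taxa, so both markers should show large metal-to-control dissimilarities without inoculation and clearly smaller ones with it. Cadmium and zinc need not move communities in the same direction, and any Shannon changes should generally be smaller in the inoculated pots.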